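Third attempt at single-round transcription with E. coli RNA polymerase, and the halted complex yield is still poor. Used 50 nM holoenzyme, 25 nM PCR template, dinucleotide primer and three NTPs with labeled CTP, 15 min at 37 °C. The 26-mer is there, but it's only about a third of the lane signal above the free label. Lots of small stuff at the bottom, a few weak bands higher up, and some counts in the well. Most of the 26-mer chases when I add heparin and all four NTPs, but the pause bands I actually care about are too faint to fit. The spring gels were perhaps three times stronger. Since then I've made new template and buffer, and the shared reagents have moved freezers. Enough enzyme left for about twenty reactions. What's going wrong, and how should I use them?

My best bet is weaker label or fewer active complexes, since the halt itself sounds healthy. The small stuff is probably ordinary abortive product, and your 26-mer chases. Before spending enzyme, check the label's reference date, the cold CTP concentration and the exposure settings. With phosphorus-32, 23 extra days explains the whole threefold loss. Also quantify a spring lane. If the 26-mer was a third of the signal then too, suspect label, then enzyme damaged in the move, then template. If it was much more, suspect poor promoter escape from degraded NTPs or the new buffer.

Check the template on a gel for one band at the expected concentration, since leftover primers inflate absorbance readings. Remake the buffer, checking pH, salt and magnesium, and add fresh DTT.

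Then spend six reactions, all with fresh label. Run your current setup as the reference, and four single changes: remade buffer, spring or repurified template, fresh NTPs and dinucleotide, and 100 nM enzyme. Combine all four changes in the sixth. Preincubate enzyme and template for 10 minutes at 37 °C throughout, and compare absolute 26-mer counts. If the reference recovers, it was the label or open complex formation. If only extra enzyme helps, it has probably lost activity, and adding sigma70 may rescue it.

If abortives still dominate, use three more to try 2, 5 and 10 µM total CTP at constant specific activity, with about 150 µM dinucleotide and 20 µM of the other two NTPs. Back off if readthrough grows.

Keep the remaining eight or so for pause experiments, taking each time course from one halted mix. If nothing restores the signal, ethanol precipitate larger samples and expose the dried gel three times longer on a freshly erased screen. Pause fits use fractions of lane signal, so low yield is workable while you order more enzyme.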